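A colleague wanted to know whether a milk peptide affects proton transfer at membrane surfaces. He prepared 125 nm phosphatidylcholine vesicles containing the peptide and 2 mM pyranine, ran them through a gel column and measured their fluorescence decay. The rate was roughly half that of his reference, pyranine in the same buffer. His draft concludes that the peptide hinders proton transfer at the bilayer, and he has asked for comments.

The reference contains no vesicles. Trapping alone can lower pyranine's rate from about 9 to around 5 ns⁻¹, probably through membrane contact, which could explain his whole effect. That estimate is tentative, so he should measure peptide-free loaded vesicles at matched buffer and pH. Both samples need fresh gel filtration, since outside dye masks the slowing. He should then fit their initial decays, floating the rate from 5 ns⁻¹, and attribute only the difference to the peptide. His surface claim needs a lipid-tethered probe, because trapped dye can miss interfacial changes.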